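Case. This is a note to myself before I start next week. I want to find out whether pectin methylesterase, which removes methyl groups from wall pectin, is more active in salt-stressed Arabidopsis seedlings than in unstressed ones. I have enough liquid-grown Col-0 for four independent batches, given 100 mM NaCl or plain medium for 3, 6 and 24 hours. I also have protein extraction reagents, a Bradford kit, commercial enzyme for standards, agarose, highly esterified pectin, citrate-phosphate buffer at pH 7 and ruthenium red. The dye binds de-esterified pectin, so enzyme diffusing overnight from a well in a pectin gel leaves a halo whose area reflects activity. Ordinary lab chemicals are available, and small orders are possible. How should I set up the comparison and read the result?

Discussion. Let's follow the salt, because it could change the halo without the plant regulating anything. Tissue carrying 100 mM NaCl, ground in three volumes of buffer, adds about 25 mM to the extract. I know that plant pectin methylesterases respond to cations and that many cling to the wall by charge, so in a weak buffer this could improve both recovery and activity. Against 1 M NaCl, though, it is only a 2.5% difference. That settles carryover, but if cations change the enzyme's rate in an extract, wouldn't they also do so in a wall bathed in 100 mM NaCl? That would be part of the very effect we want. Once both extracts diffuse into the same gel, they share the same ions, so equal halos could come from seedlings whose enzyme was working at quite different rates. Salt has to be a variable in the assay itself.

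I would extract every sample in buffered 500 mM KCl, which releases wall-bound enzyme without giving the controls NaCl. Then I would split each extract between pectin gels with and without 100 mM added NaCl, loading equal protein in equal volumes. Each gel type gets boiled extract, in case salt alters staining, and a dilution series of the commercial enzyme. That standard may respond to salt too, so use it to calibrate within a gel type and compare raw halo areas between types, with the four batches as replicates.

Larger halos from the same extract on salt gels would support stimulation of existing enzyme. Treated against time-matched control extracts on plain gels reports only extractable activity. If the first comparison rises and the second is flat, I would read that as salt probably activating enzyme already present, though activation inside the seedling remains an inference.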